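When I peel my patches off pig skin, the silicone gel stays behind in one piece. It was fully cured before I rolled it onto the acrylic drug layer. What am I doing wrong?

The likeliest problem is curing the gel fully before it meets the acrylic. Cured silicone has very low surface energy and little left to react, so it acts much like a release liner. Coming away in one piece means the gel is sound but grips skin better than it grips your drug layer.

Coat the freshly mixed gel onto thoroughly dried acrylic (under 1% residual solvent) and cure it there, starting around 80 °C for 20 minutes if the drug allows. Aim for 150 to 200 µm, since layers around 100 µm or less may undercure and still detach. Try a small spot first, beside a control on plain polyester, because amines, sulfur compounds and some adhesive additives poison the platinum catalyst. A greasy interface suggests inhibition. If longer drying, thicker gel and a hotter cure don't fix it, part-cure the gel on its liner, laminate as soon as it stops flowing and finish curing together, though that bond may still be weak.

Also check the liner your acrylic was cast on, since transferred release silicone weakens the bond. Cast some acrylic directly on the backing and apply the gel to its exposed face. If only that version holds, contamination was the cause. If placebo holds but active fails, suspect drug or enhancer at the interface and reduce its level.

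Compare versions on pig skin after 24 hours' rest. Should none hold, try a silicone primer, or buy perforated gel already anchored to a carrier film, which acrylic grips well. Either change needs a fresh drug release check.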